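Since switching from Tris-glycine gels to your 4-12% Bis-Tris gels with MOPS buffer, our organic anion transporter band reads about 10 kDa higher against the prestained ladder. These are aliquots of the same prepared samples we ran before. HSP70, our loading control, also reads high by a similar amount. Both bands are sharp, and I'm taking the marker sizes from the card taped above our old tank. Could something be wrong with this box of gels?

The gels are probably fine, and the likeliest culprit is the card above your old tank. Prestained markers carry dyes that make their apparent sizes depend on the buffer system, so Tris-glycine values don't apply to Bis-Tris with MOPS. Differences of 5 to 10 kDa are common in this range. Two unrelated proteins shifting together, both sharp and from the same samples, points to the calibration.

1. Look up the manufacturer's chart for your exact ladder and use the Bis-Tris/MOPS values, since MES has its own set. Check that the card describes the ladder you now use. Then reread your existing blot. If HSP70 comes back to about 70 kDa, you have your answer without running anything.

2. If it still reads high, check that you have identified the marker bands correctly. A gradient changes their spacing, and the smallest can run with the dye front in MOPS, so counting from the bottom can put you out by one. Count from a colored reference band instead.

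3. If an offset remains, run an unstained standard beside the prestained ladder and one sample, and stain the membrane with Ponceau S before blocking. A dye-free western standard also works. Plot log molecular weight against migration using the bands around your targets. The transporter may still differ a little from its old value, because hydrophobic, glycosylated proteins often migrate differently between gel systems.

For that run, use fresh 1x MOPS SDS buffer, typically at 200 V for about 50 minutes. For future samples, use LDS sample buffer with fresh reducing agent, and avoid boiling, which can aggregate transporters.

I would only suspect the box if you saw distorted lanes, smearing or poor resolution of the unstained standard. In that case, send technical support the lot number and an image. Otherwise, keep using the gels, tape up the MOPS chart, and note the ladder and buffer system whenever you report a size.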